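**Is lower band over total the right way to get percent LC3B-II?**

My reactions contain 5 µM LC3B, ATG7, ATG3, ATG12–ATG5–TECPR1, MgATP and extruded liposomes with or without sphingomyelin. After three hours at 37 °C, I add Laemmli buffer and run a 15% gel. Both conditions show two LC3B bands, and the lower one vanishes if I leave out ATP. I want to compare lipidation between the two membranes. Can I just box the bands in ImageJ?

You need to separate membranes from solution first. ATG7 activates LC3B by AMPylating its C-terminus, and that soluble form can land right on top of LC3B-II. Your box would count both, so a membrane supporting no lipidation could still score well. Both need ATP, which is why your control looks reassuring.

Rerun the experiment with precleared proteins, including tubes without ATG3 and without liposomes. Hold off on the Laemmli buffer and centrifuge at around 180,000 × g for 30 minutes. Take off the whole supernatant immediately, make both fractions up to an identical volume with sample buffer, and run equal amounts in neighboring lanes. Using unsaturated, background-subtracted bands, calculate:

% lipidated = 100 × lower pellet band / (all pellet LC3B + all supernatant LC3B)

The lower supernatant band goes only in the denominator. If it survives ATG3 omission but needs ATP and ATG7, it behaves as the intermediate should. Your control pellets show how much protein merely sticks or sediments. Also confirm with a fluorescent lipid that both liposome types pellet well, since unequal recovery would skew your comparison.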